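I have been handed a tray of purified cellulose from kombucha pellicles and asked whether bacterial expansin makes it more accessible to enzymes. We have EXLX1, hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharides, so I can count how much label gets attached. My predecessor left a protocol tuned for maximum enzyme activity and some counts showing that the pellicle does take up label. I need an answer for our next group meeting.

That protocol presumably uses pH 5.5, ideal for HTG but likely to give me a false negative. I need the widest gap between expansin and buffer, which should come at 4.5, with something smaller at 6–6.8. I can't assume pellicle follows that thinly documented pattern, so I'll try all four, subtract inactive-enzyme blanks, and take the best repeatable expansin-to-buffer ratio with solid counts. Could any protein produce a boost, just by keeping HTG off the cellulose surface? Possibly, so everything gets 0.33 mg/ml bovine serum albumin. A true expansin effect will survive that and much more.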